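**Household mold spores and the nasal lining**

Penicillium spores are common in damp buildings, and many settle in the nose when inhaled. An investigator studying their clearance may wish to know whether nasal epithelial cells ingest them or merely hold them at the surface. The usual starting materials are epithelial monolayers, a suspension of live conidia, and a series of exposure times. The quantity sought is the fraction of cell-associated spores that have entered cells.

Most investigators would first add calcofluor white after exposure and count dim spores as ingested, using spores incubated alone as the bright standard. However, epithelial cells can change how a spore stains without ingesting it. External Aspergillus conidia can be dim enough to inflate apparent uptake severalfold or more, even against controls of identical age. Whether Penicillium shares this behavior is uncertain, and can be checked by inspecting the brightness of clearly external spores in coculture.

The sounder measurement is spatial. Spores are labeled before exposure, and serum is held constant. At each interval, cultures are fixed and treated for 30 minutes with 5 µg/mL fluorescent wheat germ agglutinin to mark host membranes. Confocal z-stacks must span the whole cell, because one section can confuse overlying spores with enclosed ones. A spore is internal only when it lies completely within the boundary in three dimensions.

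Percent uptake is 100 × internal / (internal + surface-bound), based on 100–200 spores per well and three wells in each of three independent experiments. Dye exclusion is acceptable only after such imaging has validated it.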